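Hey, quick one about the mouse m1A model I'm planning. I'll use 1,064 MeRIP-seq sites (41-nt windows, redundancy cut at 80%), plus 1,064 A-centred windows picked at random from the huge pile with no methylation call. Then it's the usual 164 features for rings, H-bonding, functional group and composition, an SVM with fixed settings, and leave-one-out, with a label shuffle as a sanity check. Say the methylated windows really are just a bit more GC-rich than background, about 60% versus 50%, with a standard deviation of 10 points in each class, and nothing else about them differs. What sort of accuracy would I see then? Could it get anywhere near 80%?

If GC content is the only difference, I can work out the ceiling before thinking about the SVM. I have two roughly normal distributions centred at 50% and 60%, each with a standard deviation of 10 points. With equal class sizes, the best rule is to call anything above 55% methylated. That threshold is half a standard deviation from each mean, so it gets about 69% of each class right.

Can the features recover that rule? The hydrogen-bonding bit separates G and C from A and U, so summing it across the window gives the GC count. The signal is easy to reach, but the other features add no independent information under your assumption. Fitting 164 features on 2,128 windows should cost a few points, depending on the fixed settings.

I do wonder whether a lucky draw of negatives could flatter the result. With 1,064 windows, though, the standard error of their mean GC is only about 0.3 points. Reaching 80% would take a gap of about 17 points instead of 10, far beyond any plausible draw. Overall sampling noise in the accuracy is roughly one percentage point.

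Could leave-one-out benefit from related windows surviving the redundancy cut? To lift 69% to 80%, about a third of all windows would have to be classified perfectly through their relatives. That is implausible with filtered positives and negatives drawn from a huge pool.

So I'd expect roughly 65 to 69% accuracy, with the shuffled labels near 50%. That GC difference alone won't get you near 80%. If the real data do, something else distinguishes the two sets, although the accuracy wouldn't tell you whether it is methylation biology or how the sites were called.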